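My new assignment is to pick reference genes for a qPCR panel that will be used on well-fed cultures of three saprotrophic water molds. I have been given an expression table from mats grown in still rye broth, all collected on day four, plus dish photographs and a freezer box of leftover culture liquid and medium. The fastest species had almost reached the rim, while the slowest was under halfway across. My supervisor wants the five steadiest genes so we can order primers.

Before ranking genes, I need to know whether these samples represent well-fed cultures. A mat just 45% of the way across covers a fifth of the dish and may already have used half the free amino acids. The fast species could have had almost none left while still putting on biomass. I might therefore reject good reference genes because they responded to hunger, or accept ones whose differences it concealed. A glucose reading would not resolve this.

The freezer box comes first, then. I will filter each liquid, precipitate the protein, and measure free amino acids, dividing by the concentration in unused medium from that batch. I am setting my window now at 40–70% remaining, and the species must be similar within it. That window is a judgment call, so I will also check the finalists in younger mats.

Any species that fails gets regrown, with a pilot spanning 10% to 80% coverage to find where about half or more remains. I will assay each replacement dish at harvest, and only then rank genes.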